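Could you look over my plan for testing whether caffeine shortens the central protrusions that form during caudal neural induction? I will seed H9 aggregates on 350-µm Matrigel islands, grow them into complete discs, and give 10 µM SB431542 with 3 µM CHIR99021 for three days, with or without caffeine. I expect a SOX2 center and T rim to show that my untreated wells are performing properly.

Start induction while the islands still have bare matrix. Complete discs mostly become domes, leaving few protrusions to shorten, and they usually pass your SOX2/T check anyway.

Seed about 250,000 cells per well of a 12-well plate, feed with mTeSR1 the next morning, and induce that afternoon. Half covered or more, short of full, is workable. Match coverage between treatments, since it also affects length. On day three, use confocal side views to confirm that untreated colonies have a local peak on a flat base, and make that your control criterion.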